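Cutting one of two ropes does not drop the load, and molecules can be similarly secured.

Vinculin, a protein that helps cells grip their surroundings, is fastened shut at two points. Biochemists who weaken only one find that it still won't condense into droplets with its partner, talin. They get droplets by undoing both.

Microbiologists who delete a receptor for harvesting iron from transferrin can find their bacteria growing regardless, probably on stray iron gathered by another transporter. Adding more of an iron-trapping chemical can stop the mutants while normal cells still grow. In both cases, a second intervention explains the first one's apparent failure.

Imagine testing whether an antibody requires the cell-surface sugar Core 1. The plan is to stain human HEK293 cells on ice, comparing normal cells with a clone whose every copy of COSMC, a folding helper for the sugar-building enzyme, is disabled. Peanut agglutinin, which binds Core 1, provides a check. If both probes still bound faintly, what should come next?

Here too, only one rope has been cut, and another could carry some weight. Residual binding, like the bacteria's growth, might reflect a second supplier. A perfectly specific antibody could be discarded as cross-reactive.

Fully edited cells probably can make a little Core 1, because COSMC2, a relative once considered a dead gene, appears to substitute inefficiently. The next move is to delete it too, or delete the enzyme, C1GALT1. Then remove masking sialic acid with neuraminidase and compare both probes across the lines by flow cytometry. Binding that requires Core 1 should now disappear.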